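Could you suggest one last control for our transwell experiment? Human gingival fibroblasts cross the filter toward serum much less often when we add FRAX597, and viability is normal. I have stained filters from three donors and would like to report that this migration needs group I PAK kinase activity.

Most people would try another inhibitor or kinase-dead PAK. Both can mislead, because inactive PAK apparently accumulates as a scaffold that overstimulates PI3K in fibroblasts. Labs disagree, and phospho-AKT falls in some cancer lines, so first compare phospho-AKT/total AKT, cortactin rings and spreading between drug and vehicle.

Then run vehicle, FRAX597, 10 µM LY294002 and both, with and without the gradient. Verify that PAK stays inhibited and excess signalling subsides. Provided migration survives LY294002 alone, recovery to that level means cells can cross without PAK catalysis. A remaining deficit supports your claim.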